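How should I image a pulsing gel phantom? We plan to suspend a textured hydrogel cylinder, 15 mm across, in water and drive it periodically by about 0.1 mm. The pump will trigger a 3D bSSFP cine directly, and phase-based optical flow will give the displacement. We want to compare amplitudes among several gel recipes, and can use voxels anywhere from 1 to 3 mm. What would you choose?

Best answer. People usually ask about synchronisation first, but triggering from the pump covers that.

Look instead at the combination of a small object, potentially large voxels, and an algorithm that works backwards from brightness to position. It has no independent way of knowing why a voxel's signal changed. Fluctuations where two materials meet may be scored as movement, so losing detail could raise the estimate.

At 3 mm your cylinder is only five voxels across, and much of it shares voxels with moving water. I would suspect exaggerated amplitudes, possibly by different amounts for recipes with different contrast, which could scramble your ranking.

The warning comes from brain cine, where this method can overestimate displacement at voxel sizes above about 1.8 mm, even with equal matrices and physical smoothing. Partial volume is only the suspected cause, and gel may behave differently. Start at 1.2 mm, then image the same cylinder at 1.8 and 3.0 mm with the drive unchanged, repeating each scan. Keep the padded matrix and the smoothing in millimetres constant, and measure the motion independently, for example with a camera. A usable resolution should agree with both the finer scans and that reference. Once you find one, use it for all the recipes.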